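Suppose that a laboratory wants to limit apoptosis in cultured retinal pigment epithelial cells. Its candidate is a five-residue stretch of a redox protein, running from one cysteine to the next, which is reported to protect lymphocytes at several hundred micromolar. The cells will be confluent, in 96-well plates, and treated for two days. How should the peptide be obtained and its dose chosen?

Cutting a fragment from a larger molecule creates ends that the parent never had. These can be finished in different ways, changing the charge and reactivity of nearby groups, so fragments that go by one name need not share an activity.

In this case the new ends fall on the cysteines themselves. Suppliers ordinarily leave them free, while published work often caps them without showing it in the abbreviation. The consequence has to be learned from experience: in lymphocytes, the capped form can protect while the free form causes severe damage. Evidence for this is limited, and epithelial cells may differ, but an unspecified order risks making a helpful motif look poisonous.

The laboratory should therefore consult the source's methods, order the peptide acetylated at the N-terminus and amidated at the C-terminus, and verify both on the certificate. Reduced peptide is then applied alone to confluent cells for two days, at about 10 to 600 μM, against reductant-matched controls. An uncapped series alongside would show whether the hazard extends to these cells. Protection is tested only where viability remains near 90% or above.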